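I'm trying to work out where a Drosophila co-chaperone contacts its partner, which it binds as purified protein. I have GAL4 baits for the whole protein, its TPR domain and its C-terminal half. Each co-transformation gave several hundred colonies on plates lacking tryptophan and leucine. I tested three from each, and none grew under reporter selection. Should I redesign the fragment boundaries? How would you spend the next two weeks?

Patch 100 individual colonies per pair from the plates you already have, beginning with the whole protein. Authentic binding sometimes turns on the reporters in a mere 5–20% of co-transformants. Even at 20%, three picks all fail about half the time, so you have no reason to reclone yet.

In week one, grid the colonies on your current medium and on medium that also omits histidine and adenine and includes X-α-Gal. Keep them unmixed, since a pool cannot give you a frequency. Handle the two empty-vector controls identically. Read all plates on day four, and record how many viable colonies both grew and went blue.

Use the whole protein's fraction, p, to guide fragment sampling. Catching at least one responder with 95% probability takes n ≥ ln(0.05)/ln(1 − p), or 59 colonies at 5%. Stay with 100 wherever a negative would define your map.

In week two, retransform and see whether any excess over controls holds by Fisher's exact test. Verify infrequent positives by pull-down, and do not read the percentages as affinities. This pattern is thinly documented, so let your counts show whether it applies.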